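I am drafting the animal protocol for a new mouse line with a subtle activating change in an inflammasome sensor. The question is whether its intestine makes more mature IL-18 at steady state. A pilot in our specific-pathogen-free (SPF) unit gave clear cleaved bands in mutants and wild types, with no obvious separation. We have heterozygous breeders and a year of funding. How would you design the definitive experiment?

The usual design is a larger cohort of co-housed littermates, perhaps with a challenge added, and its flaw is that every mouse remains colonized. Commensals already elicit enough IL-18 to obscure a subtle mutation. Co-housing evens out that induction without lowering it, and a challenge can push both genotypes up equally.

Build your protocol around taking the microbes away. Wild types then retain very little intestinal IL-18, so any that the mutation maintains can stand out.

Begin by bleeding your present colony, because serum IL-18 may differ even when tissue does not, which would strengthen your application. Next, have a gnotobiotic facility place heterozygous embryos in germ-free foster mothers. Book early, as this and the breeding will consume several months. Cross the heterozygous offspring to produce homozygous and wild-type littermates, leave them in isolators until necropsy, and verify their status with both culture and 16S PCR.

Request four groups of matching age and sex, covering the two genotypes in germ-free and SPF housing, with numbers calculated from your pilot's variance. The SPF animals provide the comparison and protect you if the phenotype requires microbial products.

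At necropsy, save serum and snap-freeze ileum and colon after flushing and weighing. Keep the tissue whole, since mature cytokine can be undetectable in isolated epithelium. Run the immunoassays as one batch, express results per tissue weight, and give each mouse its own blot lane.

Analyze each segment with a model containing genotype, housing and their interaction. The interaction is the germ-free mutant excess minus the SPF excess, and it is your test of masking. Claim greater maturation only if the 18 kDa band strengthens, because extra 24 kDa precursor can inflate an immunoassay.

Masking is a likely explanation with little evidence across lines, so confirm that your own wild types lose most of their IL-18 when germ-free. Identifying the protease and the producing cells will take separate experiments.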